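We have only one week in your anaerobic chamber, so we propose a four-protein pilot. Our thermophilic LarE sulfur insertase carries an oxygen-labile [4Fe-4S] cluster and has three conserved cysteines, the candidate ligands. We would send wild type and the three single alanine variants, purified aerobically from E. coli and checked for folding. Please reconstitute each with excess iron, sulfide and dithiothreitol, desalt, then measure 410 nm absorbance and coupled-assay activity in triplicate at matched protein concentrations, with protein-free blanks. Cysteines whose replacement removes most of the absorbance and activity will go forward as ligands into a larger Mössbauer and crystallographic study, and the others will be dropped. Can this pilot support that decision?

The decision rule requires that wild type reconstitutes, that the variants are not simply misfolded, and that losing a true ligand removes most of both signals. Aerobic purification will probably destroy the cluster, but reconstitution addresses that and wild type will show whether it worked. The folding checks address gross structural damage, while matched concentrations and triplicates should make large differences clear.

The last requirement has no such support. It assumes that a ligand must be indispensable under these conditions. A single alanine variant retains two candidate cysteines and the surrounding pocket, and will be offered excess iron, sulfide and a small thiol. Dithiothreitol can itself coordinate iron, and replacing cysteine with alanine leaves room for an outside ligand. A variant lacking a real ligand could therefore still assemble a cluster, and desalting need not remove a coordinated thiol.

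Absorbance at 410 nm adds a second route to the same error, since adventitious iron-sulfide species also absorb there and can travel with protein through a desalting column. Protein-free blanks cannot reproduce material that is bound or kept soluble by protein. Even a variant with no proper cluster might therefore remain brown.

Activity could discriminate better, but it does not rescue the rule. A chemically completed cluster might retain some turnover, and an inactive variant that kept its colour would be dropped anyway, because both signals must fall. The errors also have unequal costs. A wrongly retained cysteine would be corrected by the larger study, whereas a wrongly dropped one would lose its place in it.

The most useful addition is a triple alanine variant, which has no candidate thiols left to anchor a partly rescued cluster. It would measure the absorbance and activity that persist without the proposed site, and one more sample handled in parallel should fit the week. If it loses both while the singles do not, the cysteines matter collectively and the singles have not resolved their roles. If it stays brown, absorbance is not reporting specifically on that site.

As proposed, the pilot can support a cysteine's candidacy but cannot eliminate it. I recommend running it with the triple variant added, and carrying any cysteine whose variant retains signal into the structural study as unresolved.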